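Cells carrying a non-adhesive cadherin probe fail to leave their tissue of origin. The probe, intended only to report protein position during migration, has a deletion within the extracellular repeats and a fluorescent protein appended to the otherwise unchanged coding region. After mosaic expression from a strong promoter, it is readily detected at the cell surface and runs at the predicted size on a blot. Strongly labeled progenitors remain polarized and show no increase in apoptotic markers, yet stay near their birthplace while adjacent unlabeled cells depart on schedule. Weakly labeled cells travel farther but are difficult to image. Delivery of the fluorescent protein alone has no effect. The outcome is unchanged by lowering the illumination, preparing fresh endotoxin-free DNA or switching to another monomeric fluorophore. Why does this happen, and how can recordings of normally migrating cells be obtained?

The probe is almost certainly acting as a dominant negative. It cannot adhere, but its intact tail probably competes for p120 and beta-catenin, destabilizing endogenous cadherins and weakening the contacts needed for migration. This explains the dose dependence despite normal size and surface delivery.

To record normal migration, I would use these options in order:

1. For a bright position reporter, replace the tail with the fluorophore and delete EC2 through EC4. Keep the signal peptide, prodomain, EC1, EC5, transmembrane segment and adjacent charged residues. This probe should pair sideways with endogenous cadherin without competing for catenins. The design suits zebrafish cadherin-2 in neurons but may not transfer, so check that bright cells migrate normally and that it colocalizes and co-immunoprecipitates with full-length cadherin.
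2. If you need native distribution, tag the endogenous protein at its C terminus, or express full-length tagged cadherin from a weak promoter. Titrate the DNA over a tenfold range, since excess functional cadherin can also hold cells back.
3. If you only need trajectories and shape, use a membrane fluorophore, then stain for cadherin after filming.

To confirm the cause, mutate both catenin-binding sites and compare with the original probe at matched surface brightness. Restored departure supports catenin competition. Also look for loss of endogenous cadherin, using an antibody against the deleted region.

For imaging at low expression, use mNeonGreen or mStayGold, a high-aperture objective and 2 by 2 binning, with frames every 5 to 10 minutes. Co-deliver a bright red marker to find and track dim cells, and check that their departure time and speed match fluorophore-only controls.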